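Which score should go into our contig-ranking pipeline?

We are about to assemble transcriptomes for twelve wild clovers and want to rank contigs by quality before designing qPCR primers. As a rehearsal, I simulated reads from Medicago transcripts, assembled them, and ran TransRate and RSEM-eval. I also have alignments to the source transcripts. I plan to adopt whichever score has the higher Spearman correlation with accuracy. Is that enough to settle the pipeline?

Best answer: Not yet, because redundant contigs could make that choice for you. An accurate contig nested inside a longer one can lose its reads and score at the bottom. Alignment accuracy ignores redundancy, so these contigs can depress one tool's correlation enough to reverse the ranking.

For reciprocal best matches, calculate F = 2PR/(P + R), where P and R are correct bases over contig length and transcript length respectively. Tally unmatched contigs separately.

Plot both scores against F. Flag TransRate's minimum and RSEM-eval impact scores at or below zero. Confirm that accurate flagged contigs are nested and nearly readless, since misassemblies also score badly.

Now compute both correlations twice, averaging tied ranks: on every matched contig, then without those flagged by either tool. Record the flagging rules, counts, correlations, and each difference with a paired bootstrap interval.

If both analyses favour one tool, adopt it. Otherwise, the rehearsal gives no overall winner, and the filtered result cannot break the tie because it selects on the scores. Before abandoning a primer target over a bottom score, check whether a longer contig took its reads.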